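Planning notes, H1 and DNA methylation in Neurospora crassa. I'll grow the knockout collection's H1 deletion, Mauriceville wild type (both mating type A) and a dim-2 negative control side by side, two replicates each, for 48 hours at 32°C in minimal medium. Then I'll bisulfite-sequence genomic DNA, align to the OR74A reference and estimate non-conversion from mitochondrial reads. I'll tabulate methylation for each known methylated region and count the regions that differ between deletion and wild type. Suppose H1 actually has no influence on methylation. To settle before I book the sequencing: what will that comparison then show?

The comparison isolates H1 only if the strains otherwise match. The knockout collection was made in the Oak Ridge background, whereas Mauriceville is a distinct wild isolate, used in mapping precisely because it is so polymorphic.

That matters because Neurospora methylation lies mostly in repeats mutated by RIP, whose presence, position and sequence vary between isolates. A region methylated in Oak Ridge may be absent or unmethylated in Mauriceville. Alignment to OR74A compounds this: divergent reads map poorly, and C-to-T differences resemble converted, unmethylated cytosines. Even a minority of affected regions would suggest an H1 effect, and that much is likely. Replicates will reproduce these differences, while dim-2 and mitochondrial reads only check background and conversion.

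Even with no influence of H1, the comparison should therefore show many shared methylated regions but a substantial, reproducible set that differs. Most will probably appear more methylated in the deletion, because the regions were defined in its background, falsely suggesting that H1 restrains methylation. Before booking, replace Mauriceville with Oak Ridge wild type of mating type A, such as FGSC 2489, or wild-type siblings from an Oak Ridge backcross. That comparison should show few or no differences.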